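Reporter flow cytometry is meant to count cells that have turned on a gene, by detecting a green fluorescent protein. The inhibitor trans-Ned 19 can corrupt the count with its own fluorescence, even when the ultraviolet laser that ordinarily excites it is off. The false increase is reproducible and rises with dose.

Orderly data, then, say little about where light originates. That is learned from an otherwise identical sample with no reporter.

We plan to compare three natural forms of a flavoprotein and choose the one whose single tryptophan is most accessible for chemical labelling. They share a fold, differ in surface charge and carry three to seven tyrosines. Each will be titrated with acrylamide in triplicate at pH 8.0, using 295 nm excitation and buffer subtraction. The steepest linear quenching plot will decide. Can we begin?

This plan relies on a wavelength setting to silence everything except the reporter. Anything that escapes is folded into the result, however tidy the plot. Tryptophan corresponds to the green protein, and the uninvited emitter may be tyrosinate, which forms near pH 8 in some proteins. Whereas the drug pushes counts upward, a second emitter can raise or lower a quenching slope, depending on its own accessibility. We might select a protein for its exposed tyrosines.

The evidence for this interference is limited, but 295 nm excitation cannot guarantee pure tryptophan emission: tyrosinate absorbs there and gives a similar band at 340-345 nm. Before ranking, measure a tryptophan-free version of each form at matching concentration, pH and settings. If all are dark, go ahead. If any emits, substitute 7-azatryptophan in all three, confirm their activity, and compare quenching with excitation at 310 nm and detection near 380 nm.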